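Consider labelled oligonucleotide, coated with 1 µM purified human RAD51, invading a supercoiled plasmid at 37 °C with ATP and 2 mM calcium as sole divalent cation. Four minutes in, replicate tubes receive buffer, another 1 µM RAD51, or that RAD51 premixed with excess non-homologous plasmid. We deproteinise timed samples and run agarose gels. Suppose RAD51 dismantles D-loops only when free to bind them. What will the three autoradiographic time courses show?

We expect D-loops to persist in the buffer tubes, to decline after the addition of RAD51 alone, and to be largely preserved when that RAD51 arrives premixed with non-homologous plasmid. All three time courses will share the same first four minutes, as label appears at the position of the supercoiled plasmid. Thereafter, the buffer and premixed curves should level off near one another, while the extra-RAD51 curve falls and label returns to the free oligonucleotide band.

The reason is the availability of the protein. Calcium slows ATP hydrolysis by RAD51 and keeps its filaments stable, so the first dose stays mostly bound to DNA and leaves little free to attack the products. The second dose supplies uncommitted protein, which can bind the D-loops and dismantle them. RAD51 also binds duplex DNA readily, regardless of sequence, so premixing ties up that dose on the competitor. Any slow transfer from the competitor would give only a modest downward drift.

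We might wonder whether a nuclease in the RAD51 preparation could produce the same pattern, since nicking releases the supercoiling that holds a short D-loop in place, and excess plasmid would divert a nuclease too. However, most likely contaminants need magnesium or manganese and work poorly with calcium alone. Moreover, every tube already contains 1 µM of the same preparation. A contaminant active enough to destroy D-loops at twice that dose would also erode them in the buffer tubes, at roughly half the rate. Nicking is therefore a poor explanation for a stable signal that falls only upon the second addition.

We thus expect two sustained curves and one falling curve, with the loss depending on how much of the added RAD51 is free to bind.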